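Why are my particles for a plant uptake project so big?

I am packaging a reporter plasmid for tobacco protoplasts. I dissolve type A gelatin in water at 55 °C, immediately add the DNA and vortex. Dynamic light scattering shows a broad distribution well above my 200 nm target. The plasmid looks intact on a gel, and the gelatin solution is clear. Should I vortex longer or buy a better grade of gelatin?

Best answer: Change the temperature at which you add the DNA first. Hot, flexible chains sound ideal for wrapping a plasmid, but expect them to give uneven particles at least twice the size you could get. Gelatin loses its helices above roughly 40 °C, which may explain this, although that is unproven.

Keep dissolving at 55 °C, then let both solutions settle at 37 °C. Pipette 100 µg/mL plasmid into the same volume of gelatin and vortex flat out for a minute. The edge over room temperature is uncertain, so try that alongside.

Next, vary the gelatin from 2 to 10 mg/mL and read size and zeta potential for each tube. Nearly neutral mixtures aggregate, so keep a tested composition with a slight charge and a polydispersity index around 0.2.

Your hot bath becomes useful again once the particles exist. Alternating half an hour at 55 °C with five minutes on ice, four times, helps them survive without chemical crosslinking. Protoplast medium may behave differently from animal cell medium, so compare particle counts before and after exposure.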